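A hasty reader, seeing more fungal "plant pathogen" sequences in some grass pots, would conclude that the grass faces more disease. Yet the category includes parasites of any plant, and the difference can come from one taxon that probably lives on moss. A category broader than the question must be split before its total means much.

**Exercise.**

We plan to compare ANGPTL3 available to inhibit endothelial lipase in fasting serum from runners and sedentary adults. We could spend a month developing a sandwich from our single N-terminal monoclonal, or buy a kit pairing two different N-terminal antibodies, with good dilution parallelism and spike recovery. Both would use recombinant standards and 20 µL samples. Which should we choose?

**Solution.** Ask whether each method admits more than the thing wanted. If it does, irrelevant members swell the estimate, most severely when they are the majority. The kit's total resembles the pathogen category, with ANGPTL3 trimers as the grass pathogens and monomers as the moss fungus. Most serum ANGPTL3 appears to be full-length monomer that cannot inhibit the lipase, while the standards are mostly trimer. The kit would overstate the active pool more than twofold, and its parallelism and recovery would give no warning.

Sequence reads can be separated afterwards, but a well's signal cannot, so selectivity must be built in. Choose the single monoclonal, biotinylating some for capture and labelling some for detection. Only oligomers can bind both. Verify this on serum separated over Superdex 200, where you should see one early peak. Then spike with wild type and, separately, trimerisation-defective L124A. Proceed if the first raises that peak and the second barely changes it.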